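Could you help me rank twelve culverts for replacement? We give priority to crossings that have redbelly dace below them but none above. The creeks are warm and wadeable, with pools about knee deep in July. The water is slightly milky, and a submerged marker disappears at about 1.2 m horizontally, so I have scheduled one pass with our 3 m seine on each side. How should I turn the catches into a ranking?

Your ranking rests on upstream absences, so change the survey first and snorkel these creeks. A short seine can easily miss dace, making a passable culvert look like a barrier. Snorkeling often detects such open-water fish two to three times as frequently, and it can still lead near 1 m of visibility. Milky water lowers seine detection too, while knee-deep pools help only the snorkeler.

Mark 100 to 200 m on each side of every crossing. In good daylight, work upstream at about 2 m per minute through all wadeable habitat. Go at least twice, logging visibility, depth, velocity and temperature. At several crossings, seine afterward to check the advantage locally, since it is established for few species.

Fit an occupancy model with detection depending on gear and those measurements. For per-visit detection p, the chance that k independent visits overlook resident dace is (1 − p)^k. Revisit empty upstream reaches wherever that chance remains high or uncertain. Then rank culverts by the probability that dace occur below and are absent above.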